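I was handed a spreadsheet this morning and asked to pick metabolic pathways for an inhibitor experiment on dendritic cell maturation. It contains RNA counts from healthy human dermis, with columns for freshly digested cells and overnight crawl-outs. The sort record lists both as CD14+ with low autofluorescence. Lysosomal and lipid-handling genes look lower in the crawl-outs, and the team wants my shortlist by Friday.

A quick shortlist could have us targeting pathways that never changed. Those lower genes may belong to CD1c− macrophages, which come out with enzymes but otherwise sit in the dermis. The crawl-outs are essentially CD1c+ dendritic cells. I'll request **CD14+CD1c+ sorts from both sources** and rank pathways from those, keeping CD14+CD1c− digest cells to identify macrophage genes. Experience elsewhere is mixed, so I also want to see the negatives retained in our leftover dermis, and still lacking CD1c after a day in their own well.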